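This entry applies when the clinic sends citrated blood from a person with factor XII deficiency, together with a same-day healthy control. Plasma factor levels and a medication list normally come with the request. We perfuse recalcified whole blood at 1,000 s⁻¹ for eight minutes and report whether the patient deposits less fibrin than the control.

1. **Use collagen plus tissue factor (TF) as the primary surface.** Prepare two collagen spots and overlay the downstream one with about 500 pM TF. Even healthy blood barely clots on collagen alone, which hides deficits. Immobilised TF yields more fibrin, part of which can still require factor XII.
2. **Titrate TF beforehand.** Control fibrin should accumulate chiefly during minutes four to eight, because the dependence may not survive heavier coatings.
3. **Validate locally.** Patient evidence is scant and other laboratories' findings conflict. In control blood, confirm that corn trypsin inhibitor (40 µg/mL at collection) and inactivated factor VIIa (1 µM) each reduce fibrin and work best together. Adjust TF if the former fails.
4. **Recalcify at the inlet and image every two minutes.** Set the threshold above platelet-bound fibrinogen so that aggregates are not scored as fibrin.
5. **Report control minus patient coverage on each spot.** Include baselines, medication and the difference between the two deficits. Percentages mislead near background. A larger deficit on TF does not by itself suggest a second coagulation defect.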